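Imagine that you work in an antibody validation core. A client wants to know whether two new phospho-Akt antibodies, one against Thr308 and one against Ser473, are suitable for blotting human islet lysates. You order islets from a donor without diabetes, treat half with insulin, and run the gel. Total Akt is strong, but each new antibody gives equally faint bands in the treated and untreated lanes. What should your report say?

You cannot judge the antibodies yet, because you may never have made a positive sample. After isolation and shipping, human islets are frequently insulin resistant. Part of the reason is that mTOR and S6K1 stay active and inhibit IRS proteins, the link from receptor to Akt. Adding more insulin may therefore achieve little.

So release that brake while you stimulate. Let the islets recover overnight in CMRL-1066 with 10% serum and about 5 mM glucose. Then give batches of 150 either vehicle, 100 ng/mL IGF-1, the mTOR-damping sensitizer MSDC-0160, or both agents for 90 minutes at 37°C. Try the sensitizer at 10, 20 and 50 µM. Lyse cold with phosphatase and protease inhibitors.

Using established antibodies, find the lowest dose at which the pair lifts both sites, relative to total Akt, above vehicle and ligand alone. Phospho-S6 should decline, and LY294002 pretreatment should erase the Akt gain. Now you have a lysate for judging the newcomers.

Not every laboratory sees this behavior, and the evidence is modest, so let those four arms show whether your islets need the help.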